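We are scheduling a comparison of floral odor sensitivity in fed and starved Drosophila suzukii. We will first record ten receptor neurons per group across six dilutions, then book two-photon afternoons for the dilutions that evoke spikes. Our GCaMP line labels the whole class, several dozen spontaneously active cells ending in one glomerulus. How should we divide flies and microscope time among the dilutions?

Before dividing anything, look at the order of your measurements: a handful of individual cells will decide what gets tested on the whole assembly. Small increments drown in a single cell's background activity, yet can emerge when dozens of cells are read together on every trial. Averaging ten recordings recovers only part of that benefit.

Your spike screen could thus remove the faintest effective dilutions, leaving both groups looking less sensitive than they are. Terminal imaging can outperform electrodes in D. melanogaster, probably through pooling. The evidence is limited to one odor-receptor pair, so your species needs its own check.

Book imaging time for dilutions with no detectable spiking too, because that null doesn't predict a blank image. I would start with six to eight flies per group and give each fly solvent, two clearly effective dilutions, and at least two steps below the electrode limit. Spend most repeats on solvent and the weak end. Take ΔF/F from the entire labeled glomerulus, average within each fly, and look for a signal above solvent that climbs with concentration.

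Keep the electrode sessions for full dose-response curves in both groups, since starvation could alter the terminals without altering firing. If the methods disagree, examine presynaptic inhibition, synapse number and calcium regulation before claiming a change in receptor sensitivity.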